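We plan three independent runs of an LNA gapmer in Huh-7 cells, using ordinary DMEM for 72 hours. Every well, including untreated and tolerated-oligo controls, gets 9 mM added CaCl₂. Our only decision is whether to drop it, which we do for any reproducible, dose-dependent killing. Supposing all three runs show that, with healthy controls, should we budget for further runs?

Best answer: You might suspect the calcium of killing the cells, but your healthy controls would have received it too.

What caught my eye was the undemanding medium, since injury is understated wherever cells can work around it. Glucose can blunt gapmer toxicity in hepatoma cells compared with galactose, probably by making mitochondria less essential. Context likewise limits a bacterial muconate sensor, whose response to benzoate grows when otherwise silent quinate is added.

But understatement could only mislead you by making a toxic oligo pass. In your scenario it has already failed, and stronger killing would give the same decision.

So budget for the three runs in your usual medium. Normalise each to its untreated wells, confirm the dose dependence, and drop the gapmer.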